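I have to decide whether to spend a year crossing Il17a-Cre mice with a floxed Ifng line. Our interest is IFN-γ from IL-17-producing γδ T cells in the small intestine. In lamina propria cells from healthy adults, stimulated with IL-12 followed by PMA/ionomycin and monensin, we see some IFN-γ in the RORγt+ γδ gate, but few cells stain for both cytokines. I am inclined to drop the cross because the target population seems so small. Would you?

Hold the decision until you have repeated the measurement with IL-23 priming. IL-12 tends to underrepresent double producers in this population while revealing single producers about equally well, so your stimulus may have made the target look small. Omitting priming would hide nearly all the IFN-γ.

Split fresh preparations and incubate for 3 hours at 37°C with either mouse IL-23 (40 ng/mL) or IL-12 (20 ng/mL), without transport inhibitor. Give both a further 3.5 hours with PMA (50 ng/mL), ionomycin (750 ng/mL) and GolgiStop (1 µL/mL). Include unprimed stimulated and monensin-only controls. The pairing matters because there is too little evidence to predict the gap in your colony.

Express IFN-γ+IL-17A+ and IFN-γ+IL-17A− cells as percentages of live RORγt+ γδ T cells, each corrected for monensin-only background.

If IL-23 reveals a substantial double-positive population, your reason for abandoning the cross disappears, although inducible capacity does not establish a role in vivo. If it remains tiny with active IL-23 and confirmed Tbet expression, your doubts are better founded.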